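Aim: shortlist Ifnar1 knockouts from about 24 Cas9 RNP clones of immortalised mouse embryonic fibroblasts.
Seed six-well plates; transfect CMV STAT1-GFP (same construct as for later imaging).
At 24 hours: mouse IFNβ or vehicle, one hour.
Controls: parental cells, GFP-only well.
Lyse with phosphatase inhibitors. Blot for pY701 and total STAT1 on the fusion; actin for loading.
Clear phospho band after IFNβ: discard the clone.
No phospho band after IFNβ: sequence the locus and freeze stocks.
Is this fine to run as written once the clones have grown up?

A phospho band on the fusion after IFNβ would send a clone to the bin, so I want to know whether a true knockout could produce one. STAT1 driven from CMV can be far above its normal level, and basal kinase activity or signalling through other receptors may then give visible pY701 without IFNAR1, though some labs see this and others do not. The vehicle lane would reveal this, but the discard rule never consults it. The GFP-only well has no fusion to phosphorylate, and parental cells are expected to be positive anyway. There is therefore a risk of throwing away the clones I want, with no sequencing to catch the mistake.

An empty lane has other explanations too. Clones will differ in transfection efficiency, although total STAT1 would flag the poor expressers. Less visibly, plasmid DNA can trigger fibroblasts to make their own type I interferon, and a day of that exposure can induce feedback inhibitors that blunt the response to added IFNβ. A clone with an intact receptor could then look weak or unresponsive. Sequencing would eventually catch it, but this also means that merely comparing treated and vehicle lanes would not fully repair the screen. Inactive cytokine or phosphate loss during lysis worries me less, because either would also erase the parental signal.

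The troublesome ambiguities all come from the transfection, and I cannot see what it buys at this stage. Fibroblasts have their own STAT1, whose phosphorylation after IFNβ is normally easy to detect with the same antibodies. Needing the fusion for later imaging does not make it necessary for establishing receptor loss, and leaving it out saves a day and about fifty transfections.

I would change the protocol before running it. Treat untransfected clones and parental cells with IFNβ or vehicle, and blot endogenous pY701, total STAT1 and actin. Discard clones showing clear induction over vehicle, and sequence and freeze those that retain total STAT1 but show no induction while the parental cells respond. The construct can wait for the confirmed knockouts.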